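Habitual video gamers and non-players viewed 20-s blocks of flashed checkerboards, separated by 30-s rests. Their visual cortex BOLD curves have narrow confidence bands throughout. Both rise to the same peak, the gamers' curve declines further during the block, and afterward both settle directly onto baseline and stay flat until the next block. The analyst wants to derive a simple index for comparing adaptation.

Let each flash produce positive area P and undershoot area U, scaled late in the block by an adaptation factor a. Summing over flashes gives a plateau proportional to a(P − U), while the initial peak mainly follows P. Unequal U can thus imitate unequal adaptation, and would appear as unequal dips after the block. Here neither curve dips, so U is negligible and plateau divided by peak is roughly proportional to a. The usual index works. Divide each person's 12–20 s mean by their 4–6 s mean, both relative to baseline, and compare groups.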